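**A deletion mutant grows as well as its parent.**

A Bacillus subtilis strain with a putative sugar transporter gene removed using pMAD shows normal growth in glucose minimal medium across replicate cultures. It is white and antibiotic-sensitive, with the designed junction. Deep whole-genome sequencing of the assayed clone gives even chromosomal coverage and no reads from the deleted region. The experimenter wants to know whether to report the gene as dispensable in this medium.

Report that the gene is not required for growth under the conditions tested.

An unchanged phenotype deserves suspicion when a pMAD mutant has been verified only by its junction and vector markers. Those checks can miss a copy of the target acquired elsewhere during construction, which might preserve function if expressed. In that situation, the remedy is a controlled PCR using two primers inside the deleted sequence.

This clone's sequencing removes the concern. A displaced copy would yield reads matching the gene regardless of its position, and there are none despite deep coverage. An internal PCR would add nothing, and there is no reason to rebuild the strain.

Continue with the ordinary analysis. For each culture, fit the natural logarithm of blank-corrected optical density against time during exponential growth, and take the slope as the growth rate. Report the difference between mutant and parent with its uncertainty, along with the medium and temperature. Keep the conclusion specific, since the protein may carry another substrate or share its job with other transporters.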